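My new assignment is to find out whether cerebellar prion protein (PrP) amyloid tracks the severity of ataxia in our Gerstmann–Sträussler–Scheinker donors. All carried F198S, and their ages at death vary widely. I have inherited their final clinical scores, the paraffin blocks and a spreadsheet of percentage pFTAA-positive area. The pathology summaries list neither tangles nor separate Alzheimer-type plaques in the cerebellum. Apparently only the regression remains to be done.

The pairing of pFTAA with F198S cerebellum makes me doubt that spreadsheet. In this tissue the dye can miss essentially all core area and light surrounding material, probably amyloid-β (Aβ). My regression could therefore relate ataxia to Aβ while I called it PrP. The summaries don't reassure me, because rims can occur without tau or freestanding Aβ plaques. Nor can I rescale the numbers, since each could be too high or too low depending on that donor's Aβ.

Switching to HS-84 would risk the same error, and the success of both dyes in A117V doesn't carry over. I need to rebuild the predictor.

1. I'll cut neighbouring sections for thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Antibodies to the PrP termini would miss the cores. The dye sections get no formic acid retrieval.
2. I'll put known pFTAA-positive tissue in the same run, so I can tell a dark core from a failed stain.
3. I'll mark thioflavin-positive, PrP-positive cores with the pFTAA images hidden, then score cores and rims separately. Every donor needs the Aβ check, because a negative core can have a positive rim, and some donors may have no rims.
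4. I'll use thioflavin S by default, accepting pFTAA only if it reproduces those cores.
5. I'll compare each mask with both immunostains and remove Aβ rims, which thioflavin can merge with the core. This deserves real care. Cores are roughly 30 µm across and whole plaques roughly 175 µm, so outlining whole plaques could inflate area around twentyfold.
6. I'll calculate load as 100 × confirmed core area / sampled tissue area. Total PrP-positive area gets its own column, as it includes diffuse, nonamyloid material.

The evidence for the dye mismatch is thin, and the rim's identity is inferred from similar staining patterns, so I'll add pFTAA and Aβ double labelling. Only then will I plot confirmed core load against ataxia.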